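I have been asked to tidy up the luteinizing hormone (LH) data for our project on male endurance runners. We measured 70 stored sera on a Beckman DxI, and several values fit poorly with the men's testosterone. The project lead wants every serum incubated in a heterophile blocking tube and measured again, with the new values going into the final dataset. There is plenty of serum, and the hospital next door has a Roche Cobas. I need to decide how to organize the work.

I can't agree to swap in the new values, because these tubes can themselves inflate Beckman LH. Most sera would hardly move, but a sizable minority could read 2 to 40 times higher while staying steady on Roche. A runner with suppressed LH could end up looking normal, and no single correction factor would undo such uneven errors.

I'll start by looking for anti-mouse components in the insert. This assay's particles carry goat anti-mouse complexes, which probably interact with the blocker's mouse antibodies, although that is unproven. The odd sera should therefore go next door untreated first.

If we still want to try the tubes, I'll split each serum and measure treated and untreated portions on both analyzers. I'll add several interference-free controls, since a lone control could easily escape a sporadic effect.

For each man, I'll divide treated by untreated LH and plot the ratio on a log axis. I'll report the median, the range, and the fractions that doubled or halved. I'll also run a Wilcoxon signed-rank test, knowing that it can be nonsignificant despite a few huge errors.

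Replicates will give me the coefficient of variation (CV), and I'll flag changes beyond 2.8 × CV. Untreated pairs will give me the ordinary offset between analyzers.

The decisive step is to read each flagged serum against Roche, allowing for that offset. A rise on Beckman alone points to the tube, and that value stays out of the dataset. A fall into agreement points to real interference. Untreated results that disagree need follow-up whatever the tube does, so I would ask Beckman about blockers for interference against goat antibodies or the alkaline phosphatase label.

The evidence is limited, especially in adults and across tube products. Our own paired aliquots will have to show how often this happens in runners.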